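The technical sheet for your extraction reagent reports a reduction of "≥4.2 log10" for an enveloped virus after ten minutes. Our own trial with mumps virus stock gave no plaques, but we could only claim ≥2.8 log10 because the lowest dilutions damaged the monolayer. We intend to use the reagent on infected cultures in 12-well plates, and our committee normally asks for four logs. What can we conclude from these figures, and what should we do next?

The figures are compatible, but neither establishes four logs for your application. Both are lower bounds set by assay sensitivity. Your trial showed at least 2.8 logs against cell-free virus with no detected survivors, while the sheet's 4.2 applies to the virus and conditions tested there.

The next step is to remove the cytotoxicity. Use a detergent removal resin, desalting column or buffer exchange, depending on the reagent's chemistry, then plate a larger volume. You need another 1.2 logs, or about 16-fold, so recovering one tenfold dilution and plating four times the volume would support about 4.4 logs if the plates stay clear and recovery is good.

Run this on infected 12-well cultures, since cells and residual medium can make inactivation harder. Even a strong denaturant that clears four logs of free virus may leave cell lysates infectious, so a better figure from mumps stock wouldn't settle it. Use your highest expected cell and virus load, lowest reagent volume and shortest contact time, typically in three independent runs.

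Calculate the reduction against untreated material taken through the same cleanup. Include treated uninfected cells to check toxicity, and spike a little virus into cleaned mock lysate to show that survivors would be detected.

If toxicity persists, dilute the sample into large flasks and passage two or three times, reading out by immunostaining or RT-qPCR. Score this as pass or fail, since survivors multiply. Agree the design with your committee first, and keep lysates in containment until they approve it.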